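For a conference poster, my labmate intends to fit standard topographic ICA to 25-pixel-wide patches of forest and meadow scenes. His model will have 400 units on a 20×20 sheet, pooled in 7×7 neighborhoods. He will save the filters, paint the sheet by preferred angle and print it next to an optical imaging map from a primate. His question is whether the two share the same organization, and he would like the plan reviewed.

He should plot every unit's orientation at its receptive-field center before claiming shared organization. The sheet will show domains, yet standard topographic ICA loses them in visual space, where units of similar orientation are usually spread more evenly than random points. His proposed figure conceals that.

To build the plot, he fits Gabor functions and drops any filter with normalized mean absolute error over 12.5%. Each remaining unit becomes an unsmoothed point at its fitted center, on a color wheel that repeats every 180°. Companion panels should show the sheet colored by orientation and by center position, so he can spot remote regions looking at the same place. Such overlap is the likeliest source of scrambling, although local scatter and sparse coverage have not been excluded.

For a spacing summary, he can divide orientations into 4, 5 and 6 equal classes in turn. For each class, he counts centers in B equal spatial bins, with B near the number of centers, and computes Σ p log(pB), where p is an occupied bin's share. He ranks this against 10,000 equally large sets drawn uniformly from the same region. The bottom 5% signals unusual evenness. A high score settles nothing, and it is unclear how well this measure picks up domains.

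The verdict should rest on whether neighbors in visual space have more similar orientations than they do after repeated shuffling with centers held still. He must also run that comparison on artificial domains of matching unit density, with size and scatter like V1's. It tests for scrambling without explaining it. Nor does scrambling alone rule the model out, since the survival of real V1's domains in these coordinates is unconfirmed.

Should the artificial map not stand clear of its shuffles, the poster should reserve judgment. Otherwise, he should compare spacing and pinwheels with the primate map if his model clusters about as strongly, and stop presenting the sheet as cortex if it clusters far less.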